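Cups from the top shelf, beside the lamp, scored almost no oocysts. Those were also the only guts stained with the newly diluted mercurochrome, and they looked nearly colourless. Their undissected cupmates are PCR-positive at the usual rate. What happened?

Most likely the new mercurochrome was too weak and you missed oocysts that were there. Nearly colourless guts point to failed staining, and the normal PCR rate suggests those cups were infected as usual.

Heat from the lamp is the second possibility, since it can kill early parasites or leave oocysts small. PCR doesn't fully exclude this, because it can detect a few stunted oocysts or, soon after feeding, leftover parasite DNA.

The quickest test is to dissect any remaining top shelf mosquitoes and split their guts between the new stain and a trusted batch, doing the same with a lower shelf cup from that feed. If oocysts appear only with the trusted stain, the dilution is at fault. If top shelf guts stain well but still have few or tiny oocysts, suspect heat. If no mosquitoes remain, compare the stains on your next feed.

Remake the stain from stock, checking the arithmetic and starting concentration. About 0.1 to 0.5% for 10 minutes or so usually works, and you should check that the first gut is pink before doing the rest. Meanwhile, leave a logger beside the lamp for a full day and move the cups if it runs warm.

Treat the pale gut counts as unreliable rather than as zeros. Any guts still intact and moist are worth restaining, or examining under phase contrast.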